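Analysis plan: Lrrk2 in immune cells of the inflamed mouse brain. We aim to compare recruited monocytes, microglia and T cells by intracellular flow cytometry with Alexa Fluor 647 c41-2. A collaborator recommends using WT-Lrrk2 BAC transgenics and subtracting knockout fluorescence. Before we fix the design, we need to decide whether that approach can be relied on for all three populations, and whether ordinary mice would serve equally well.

Rationale. Without the transgene, spleen cells contain too little Lrrk2 for this stain to distinguish them from knockouts. Inflammation could perhaps bring native protein into range in the brain, but we will not stake a cohort on it. The BAC approach works for spleen myeloid cells, blood monocytes and monocytes recruited to the brain. Microglia and brain T cells give little or no signal even in these mice.

Pilot. We will titrate the antibody on live CD45-positive, CD11b-positive BAC spleen cells. In the same run, we will stain brain cells from two or three challenged wild types and knockouts. Wild types will be retained for flow only if they separate.

Calculation. Every run will include challenged knockouts. From each population's median, we will subtract the knockout median for that same population.

Reporting. Values will be described as overexpression, which will not necessarily mirror the native distribution. Populations at background will be recorded as undetected. For native levels, we will try N241/34 immunoblots of sorted cells.

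We will adopt BAC mice, with recruited monocytes as the primary endpoint.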